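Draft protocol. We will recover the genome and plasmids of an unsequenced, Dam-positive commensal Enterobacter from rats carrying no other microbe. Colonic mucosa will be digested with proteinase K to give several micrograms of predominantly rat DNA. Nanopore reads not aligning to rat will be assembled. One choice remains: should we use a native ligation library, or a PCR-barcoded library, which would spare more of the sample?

Comments. Either way, the draft identifies its target by subtraction, which assigns everything unexplained to a single source. Sludge tests do likewise when they call all vanished dissolved carbon biodegraded, although some probably just sticks to solids. Oxygen uptake is needed to show what microbes consumed.

Here, rat repeats that escape alignment would be booked as Enterobacter. Judging from E. coli in human material, we should suspect inflated depth, tangled contigs and plasmids that do not exist.

Unaligned reads therefore need direct evidence of bacterial origin. Dam 6-methyladenine provides it without a bacterial reference, but PCR copies lack the mark. Choose the native library and amend as follows.

1. Basecall with a 6-methyladenine model, retaining the modification tags.
2. Score each read by the methylated fraction of its confidently called Dam sites, initially requiring three sites and a score of at least one half.
3. Plot rat and non-rat scores, and move the cutoff into the valley where almost no rat reads pass.
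4. Assemble the passing non-rat reads, and test the benefit against an assembly of all non-rat reads.
5. Search rejected reads and use PCR before declaring a small plasmid absent.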